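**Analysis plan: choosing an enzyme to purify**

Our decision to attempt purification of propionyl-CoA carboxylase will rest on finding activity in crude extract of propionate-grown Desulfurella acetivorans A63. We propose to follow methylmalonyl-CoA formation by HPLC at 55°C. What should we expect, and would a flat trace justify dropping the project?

A flat trace is plausible even with active enzyme. On limited evidence, this extract can give little thioester yet form labeled free methylmalonate, whether from hydrolysis or weak activity. Our readout misses released acid, so we will first follow a 0.1 mM methylmalonyl-CoA spike for ten minutes at 55°C, with and without extract, omitting propionyl-CoA. If it becomes mainly succinyl-CoA or succinate, we will assay those. If it hydrolyzes or sensitivity is poor, we will try detecting methylmalonate from [¹³C]bicarbonate by GC-MS. We will not cancel purification on a flat trace alone.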